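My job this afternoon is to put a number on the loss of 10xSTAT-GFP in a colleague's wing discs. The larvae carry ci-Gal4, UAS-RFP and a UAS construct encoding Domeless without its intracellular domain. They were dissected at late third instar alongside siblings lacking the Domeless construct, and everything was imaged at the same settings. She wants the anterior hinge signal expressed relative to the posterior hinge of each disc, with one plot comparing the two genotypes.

I will use the posterior hinge as the internal reference, just as she asks. That reference becomes misleading when anterior cells are depleted of Stat92E or Dome by RNAi. The pathway then stops restricting its ligand, Unpaired, and the surplus escapes to raise posterior signalling, sometimes enough to change fate. These larvae express the truncated receptor, which traps Unpaired while blocking the response and has no comparable effect on neighbours. The ratio is therefore suitable, and it will cancel much of the variation in brightness between discs.

First, I will code the filenames and exclude discs that are torn, folded across the hinge or saturated in the GFP channel.

Second, I will locate the compartment boundary from RFP and outline the anterior and posterior hinge by the tissue folds. Drawing around the GFP would make me miss the dim cells I most want to measure.

Third, I will project an equivalent depth of epithelium in every stack, record mean GFP in both outlines, and subtract background from each.

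Fourth, I will divide anterior by posterior to get one value per disc. The siblings get the same treatment, since the two sides of a normal hinge need not be equally bright.

Fifth, I will decode the files and plot every disc by genotype, with means and confidence intervals. The fraction of reporter signal remaining is the mean experimental ratio divided by the mean sibling ratio. Subtracting that from one gives the fraction lost.

Finally, I will write a legend that names the construct and describes the result as a reduction in reporter signal. Some remaining anterior GFP would be unsurprising, because this receptor can give a fairly mild block. The images in hand are enough, and she can have the plot today.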